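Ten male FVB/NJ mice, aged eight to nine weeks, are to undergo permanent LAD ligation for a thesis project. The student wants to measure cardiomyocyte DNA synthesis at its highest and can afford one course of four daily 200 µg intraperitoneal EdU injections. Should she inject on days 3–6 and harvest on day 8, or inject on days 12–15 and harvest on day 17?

Most people would try days 3–6, close to the injury. But each dose marks only DNA made soon afterward, so the count follows the synthesis occurring on the injection days. In these mice, labeling crests around days 12–15, reaching about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. First-week labeling is roughly a tenth of that at best. For 500 infarct zone cardiomyocyte nuclei, 500 × 0.02 predicts ten positives late, against one or none early. She should choose days 12–15 and harvest on day 17.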